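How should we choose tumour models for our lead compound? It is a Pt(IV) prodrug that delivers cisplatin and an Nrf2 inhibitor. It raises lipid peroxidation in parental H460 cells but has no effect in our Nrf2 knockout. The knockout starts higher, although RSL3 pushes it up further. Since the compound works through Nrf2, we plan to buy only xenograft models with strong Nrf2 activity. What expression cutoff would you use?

Hold off on a cutoff. Deleting Nrf2 may also slow the reduction that frees both payloads, and neither the raised baseline nor RSL3 excludes that.

Give both lines free cisplatin, which bypasses reduction. Then measure total cellular platinum for uptake, and intact prodrug and released ligand by LC-MS, at several times. Comparable uptake and release support selecting by Nrf2. Lower release at equal uptake means impaired activation.

Glutathione levels cannot decide this, because protein cysteines may do the reducing. Labs report mixed results, so check your compound before ordering models.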